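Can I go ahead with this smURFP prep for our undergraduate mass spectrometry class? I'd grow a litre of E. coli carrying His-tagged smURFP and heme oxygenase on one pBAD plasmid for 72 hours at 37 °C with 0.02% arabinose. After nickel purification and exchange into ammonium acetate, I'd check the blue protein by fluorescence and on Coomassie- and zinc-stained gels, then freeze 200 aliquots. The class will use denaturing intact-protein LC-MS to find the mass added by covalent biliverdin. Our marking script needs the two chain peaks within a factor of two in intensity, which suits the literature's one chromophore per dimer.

One biliverdin per dimer would give equal amounts of bare and modified chain after denaturation, separated by about 583 Da. The script therefore needs roughly one third to two thirds of the chains modified, assuming similar ionisation. What matters is whether this prep will resemble the material behind that literature figure.

Here the cells must make the chromophore from their own haem while also overproducing the protein. Heme oxygenase and 72 hours of growth help, but sharing a plasmid does not ensure that pigment supply keeps up, particularly in a litre culture where oxygen may be limiting. Nickel resin will collect empty dimers along with loaded ones. If only half the dimers carried a chromophore, the peaks would be about three to one and the script would fail.

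Would the planned checks notice? A partly loaded prep would still be blue and fluorescent. Zinc staining would confirm covalent attachment without giving the fraction modified, and Coomassie would be unlikely to resolve so small a mass difference. All could look convincing while the mass spectrometer shows mostly bare chain.

I am less concerned about losing biliverdin during analysis, since its thioether linkage should survive ordinary denaturing LC-MS. The His tag adds the same mass to both forms, and ammonium acetate is volatile. The two forms may differ somewhat in retention and ionisation, though, which makes the class's own method a better judge than an absorbance estimate.

I would grow and purify as planned, but run one sample through the exact class LC-MS method and processing before dispensing anything. If the peaks fall within a factor of two, freeze the 200 aliquots. If bare chain dominates, incubate the pool with added biliverdin, remove the free pigment by buffer exchange and measure again. Should the ratio still fall outside the window in either direction, set the script's tolerance to the measured batch before freezing, since two clear peaks will still give students the correct added mass.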